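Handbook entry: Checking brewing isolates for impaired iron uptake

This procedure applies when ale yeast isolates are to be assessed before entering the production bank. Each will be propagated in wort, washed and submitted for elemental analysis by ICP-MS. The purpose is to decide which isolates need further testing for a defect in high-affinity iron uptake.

1. Measure molybdenum alongside iron and copper. In post-diauxic laboratory yeast from nutrient-sufficient synthetic medium, uptake defects can double Mo while iron looks normal.
2. Validate in wort, where this is unproven. With quantifiable molybdate, compare fet3Δ, ftr1Δ, ctr1Δ and iron-limited cells against their respiring, well-nourished parent.
3. Flag low Fe or Cu, since either can fall. If the controls gain Mo, also flag high Mo regardless of iron.
4. Because mitochondrial defects can look similar, decide using chelator sensitivity, iron-regulon induction, metal rescue and glycerol growth together.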